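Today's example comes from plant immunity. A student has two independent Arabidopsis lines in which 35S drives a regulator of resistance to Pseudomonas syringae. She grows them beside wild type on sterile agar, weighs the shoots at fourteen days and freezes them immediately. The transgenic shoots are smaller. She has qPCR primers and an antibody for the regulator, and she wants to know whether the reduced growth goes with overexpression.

Ask yourselves what condition the plants were in when the phenotype was measured. Had she measured it in leaves infiltrated with Pseudomonas, healthy tissue would be an unreliable guide. In such leaves, 35S output can go down, stay put or go up, and induction of the native gene can close the transcript gap. Labs see different outcomes for reasons we don't understand, so you would check your own construct in the infected tissue.

But these plants grew on sterile agar until harvest. Pseudomonas appears only in the description of the gene. The ordinary comparison of healthy transgenic and healthy wild-type shoots is the right one, so let's go through it.

First, she takes the frozen shoots from several separate plates for each genotype, treating the plates as her biological replicates. She grinds each sample and divides the powder between RNA and protein extraction.

Second, she treats the RNA with DNase, makes cDNA and runs qPCR with primers that recognise both native and transgenic transcripts. She includes controls without template and without reverse transcriptase, and uses reference genes that are steady across her genotypes.

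Third, she subtracts the reference Ct from the target Ct for each sample, then subtracts the wild-type mean of that difference. This gives ΔΔCt. Provided amplification is close to fully efficient, the fold change is two raised to the power of minus ΔΔCt.

Fourth, she runs an immunoblot with equal loading and unsaturated bands, to see whether the extra transcript yields extra protein.

Finally, she sets expression beside shoot weight for each line. If both lines contain more regulator and both are smaller, she can report that overexpression is associated with reduced growth under these conditions. Agreement between independent lines makes an insertion-site accident unlikely. All the tissue she needs is already in her freezer.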